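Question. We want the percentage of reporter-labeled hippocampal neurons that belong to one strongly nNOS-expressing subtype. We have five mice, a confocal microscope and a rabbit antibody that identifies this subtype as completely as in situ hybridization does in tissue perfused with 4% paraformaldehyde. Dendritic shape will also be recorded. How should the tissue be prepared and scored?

Model answer. The count rests on one antibody reaching one site, and a covered site makes a plentiful protein look scarce. On HIV envelope protein, for example, a sugar chain can shield the receptor-binding site so well that abundant protein barely stains. Routine fixation can likewise hide nNOS, probably by masking, and lower the apparent overlap with a reporter.

To spoil this count, though, fixation would have to push cells of the chosen subtype below detection. These express strongly, and an independent method confirms that the antibody finds them under exactly these conditions.

Perfuse with 4% paraformaldehyde, which also preserves the dendrites, then section and stain normally. For each mouse, divide the labeled somata of this subtype by all labeled somata, and report the percentage with the fixation used.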